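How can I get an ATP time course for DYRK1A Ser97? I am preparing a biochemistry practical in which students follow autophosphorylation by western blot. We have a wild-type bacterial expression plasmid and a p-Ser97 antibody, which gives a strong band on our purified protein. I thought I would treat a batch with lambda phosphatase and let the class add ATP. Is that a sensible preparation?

Best answer: Make the Y319E mutant (Y319D also works) and express it in E. coli at 6 °C, using a cold-shock vector and 1 mM IPTG for 24 hours. Purify it cold, without phosphatase. Students can then follow p-Ser97 over two hours at 37 °C with 100 µM ATP in magnesium-containing buffer.

Ser97 is phosphorylated once, during folding, so stripped mature protein will stay blank. Cold holds that reaction back, while the mutation mimics the activation-loop phosphorylation that apparently must precede it. You need both, since cold-expressed wild type gains no signal. Leave Tyr321 alone, as acidic replacements cause aggregation.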